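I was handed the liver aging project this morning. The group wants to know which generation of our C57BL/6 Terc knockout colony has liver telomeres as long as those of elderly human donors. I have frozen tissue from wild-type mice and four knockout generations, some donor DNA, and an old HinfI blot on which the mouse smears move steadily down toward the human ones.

My first impulse is to pick the nearest smear, but what is in those fragments? Each extends inward to the first HinfI site, which in these mice adds roughly 10 kb of subtelomere. Humans add only a few kilobases. Matching smears would make me choose mice with much shorter repeats than the donors, and a footnote would not undo that choice.

The generations give me a calibration series. I will measure the digests fluorometrically, load equal masses on a pulsed-field gel, and probe the denatured DNA. Short samples also need a constant-field 0.7% gel to catch small fragments.

From background-subtracted intensity ODᵢ at length Lᵢ, I get signal I = ΣODᵢ and mean M = I/Σ(ODᵢ/Lᵢ). Fitting M = S + kI within each gel gives S, the length left when no repeats remain. Provided the fits are linear and consistent, I will choose using M − S and its uncertainty, against sequenced donor repeat lengths. Any generation sitting near S needs sequencing as well.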